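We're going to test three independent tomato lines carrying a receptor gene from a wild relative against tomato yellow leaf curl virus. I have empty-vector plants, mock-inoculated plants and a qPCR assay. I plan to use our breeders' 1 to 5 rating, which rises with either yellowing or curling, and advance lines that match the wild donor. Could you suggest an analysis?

A quick ranking could reject a working gene, since curling alone gives a green plant a poor rating. A resistance transgene can reduce yellowing and viral DNA while barely changing curling. That isn't established for tomato, so rate each symptom from 1 to 5 in your first infection. If they move together, keep the breeders' rating. If they diverge, test each against infected empty-vector plants by Mann–Whitney, and compare viral loads. Advance the gene if independent lines have less virus and at least one milder symptom, even if they look worse than the donor.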